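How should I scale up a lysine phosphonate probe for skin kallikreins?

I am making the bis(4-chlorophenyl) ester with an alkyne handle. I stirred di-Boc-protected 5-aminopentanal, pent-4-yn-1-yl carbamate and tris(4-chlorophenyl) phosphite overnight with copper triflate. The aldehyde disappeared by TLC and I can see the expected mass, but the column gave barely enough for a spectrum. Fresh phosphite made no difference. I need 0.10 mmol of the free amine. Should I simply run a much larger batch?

A larger batch would mostly waste phosphite. That aldehyde typically gives no more than 5% in a Birum-Oleksyszyn reaction. The second Boc is meant to stop cyclisation, but the Lewis acid may be taking it off. Switch to 5-azidopentanal, for which about 60–70% is a reasonable hope. Skip phthalimide, because hydrazine can attack your aryl esters.

First, heat 5-bromopentan-1-ol and sodium azide in water at 80 °C for 18 hours. Take the product into ether and wash out all inorganic azide before it touches dichloromethane, acid or copper. Low-mass organic azides can explode, so stay on a small scale behind a shield and do not distil.

Second, oxidise with Dess-Martin periodinane in dichloromethane, letting it warm from 0 °C to room temperature during a 4-hour reaction.

Third, screen the condensation with your carbamate and phosphite, allowing 16 hours at room temperature. The azide yields come from only a few compounds, and extending them to your chlorophenyl ester is an extrapolation. Copper(II) triflate in dichloromethane suits triphenyl phosphite, whereas boron trifluoride etherate in acetonitrile suits the acetamidophenyl one. Try both in small batches, along with copper triflate in THF, and compare them on your own substrate. Your alkyne can coexist with the azide provided you add no reductant that could start a copper-catalysed cycloaddition.

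Fourth, give the purified azide about 72 hours with polymer-supported triphenylphosphine in THF at room temperature. Water is needed to hydrolyse the iminophosphorane. Filter, check that the infrared azide band has gone, and verify the alkyne and both esters by NMR and mass spectrometry.

Set the scale only after piloting that reduction. If, for illustration, condensation and reduction each gave 50%, you would need 0.10/(0.50 × 0.50) = 0.40 mmol of aldehyde.

Before moving to skin samples, run progress curves and jump dilution on purified kallikreins, and include inhibitor-pretreated controls. A band does not prove irreversible inhibition.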